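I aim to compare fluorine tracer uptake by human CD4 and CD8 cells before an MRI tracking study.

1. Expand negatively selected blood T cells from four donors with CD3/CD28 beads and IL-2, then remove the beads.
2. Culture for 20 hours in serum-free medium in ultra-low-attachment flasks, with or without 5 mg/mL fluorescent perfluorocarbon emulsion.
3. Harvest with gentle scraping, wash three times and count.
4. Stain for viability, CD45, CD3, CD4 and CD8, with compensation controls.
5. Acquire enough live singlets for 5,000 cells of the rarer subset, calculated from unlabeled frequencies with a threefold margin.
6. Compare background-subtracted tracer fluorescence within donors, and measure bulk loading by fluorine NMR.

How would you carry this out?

Our comparison depends on fluorescence reflecting the tracer carried by each kind of T cell, so let's look at where else signal could come from. Monocytes take up far more emulsion than lymphocytes and express some CD4. However, negative selection and expansion should leave very few, and the CD3 gate excludes them. Dead cells and doublets are gated out, and the beads are removed before labeling.

Could free droplets follow the cells through washing? Perfluorocarbon is dense, but the submicron droplets used for labeling sediment slowly in an ordinary cell spin, so three washes should remove most of them. Some surface-bound tracer may remain, although that also contributes to the fluorine a cell carries into an MRI study.

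Next we consider selective loss. Twenty hours without serum could stress one subset more, but both share a flask, and the unlabeled cultures and viability stain let us see any toxicity from the emulsion. Low-attachment plastic and gentle scraping make it unlikely that we leave a heavily labeled, sticky population behind. Although acquisition is calculated from unlabeled frequencies, the rarer subset's share would have to fall by more than two-thirds before we dropped below 5,000 events.

Finally, there is the readout. Compensation handles tracer spillover, and subtracting each subset's unlabeled background handles differences in autofluorescence. Larger cells may carry more tracer, but loading per cell is what matters for tracking. Bulk NMR cannot separate CD4 from CD8 cells, and we are not asking it to. Flow gives us the relative comparison, while NMR and the cell count give us average fluorine per cell.

We would carry this out as written. The remaining risks look small, and we can be fairly confident of a fair within-donor comparison of cell-associated tracer under these labeling conditions.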